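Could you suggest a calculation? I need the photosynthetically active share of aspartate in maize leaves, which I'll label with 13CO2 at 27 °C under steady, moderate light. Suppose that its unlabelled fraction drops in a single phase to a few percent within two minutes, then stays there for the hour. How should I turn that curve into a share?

The natural choice is the final labelled fraction, which misleads if slower, unrelated processes have added to it. That can happen with malate, whose plateau probably includes non-photosynthetic material and gives only an upper bound. Experience there is mixed, so anyone measuring malate should compare the plateau with 100 minus the intercept from regressing its unlabelled percentage on aspartate's over the first 20 s.

Such inflation requires a slowly labelling pool, however, and your curve would be finished in one fast phase. That fits aspartate's being nearly all photosynthetic, which is why it can serve as a clock for malate. Simply average the unlabelled percentage across your plateau samples and subtract it from 100.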